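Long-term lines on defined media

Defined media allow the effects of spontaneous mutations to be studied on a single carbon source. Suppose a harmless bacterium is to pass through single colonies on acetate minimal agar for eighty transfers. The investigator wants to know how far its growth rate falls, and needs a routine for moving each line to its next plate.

Transfer from the whole colony, because a single founder does not guarantee that all parts are equivalent. In E. coli MG1655 on LB agar, repeated center picking produces slower-growing, more stress-tolerant lines than edge picking. The effect is untested on minimal media, so control position without assuming the same outcome. A loop touched to one spot samples only that region, whereas a mixture represents cells by their abundance. Mark the plate before spreading, and collect the nearest colony at a fixed age. Disperse all of it in PBS, mix well, and plate a dilution for single colonies.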